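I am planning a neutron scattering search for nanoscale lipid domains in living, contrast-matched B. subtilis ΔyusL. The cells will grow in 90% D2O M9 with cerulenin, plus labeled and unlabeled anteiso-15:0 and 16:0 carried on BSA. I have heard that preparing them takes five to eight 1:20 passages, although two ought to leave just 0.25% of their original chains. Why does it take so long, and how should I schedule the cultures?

The cause has not been established. The reported count covers both losing native chains and adapting to supplied ones, so it does not prove that replacement is slow. A little continuing synthesis might restore native chains at first. Equally, they might disappear on schedule while growth takes longer to become dependable. The same plan handles either case.

Adapt the cells to heavy water first, then allow time for five to eight fed passages, diluting at an OD600 of 0.8–1.0. Titrate your cerulenin batch so that it stops growth but permits fatty acid rescue. Carry an inhibited flask without fatty acids alongside. If that grows, retitrate fresh drug and begin again. If it does not, inhibition is confirmed, although a trickle of synthesis remains possible.

Decide how much native lipid your contrast match can tolerate. Analyze the starter and every passage by GC/MS, following the chains you are not feeding, and log each regrowth time. Take cells to the beamline when those chains are under your limit and regrowth is consistent, using that harvest's measured isotope composition to calculate contrast.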